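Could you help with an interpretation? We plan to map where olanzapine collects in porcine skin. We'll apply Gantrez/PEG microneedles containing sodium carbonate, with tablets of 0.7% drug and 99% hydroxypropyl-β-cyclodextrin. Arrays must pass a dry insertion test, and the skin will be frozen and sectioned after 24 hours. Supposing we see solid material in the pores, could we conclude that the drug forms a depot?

Your quality test examines the needles alone, yet they will spend a day with a very concentrated additive. An ingredient present in bulk can have effects that appear only in combination. Microbiologists meet this with strong phosphate buffer, which can be harmless alone in mildly acidic broth yet intensify growth inhibition by organic acids, possibly through ionic strength.

Your untested combination is cyclodextrin and swollen gel. If one weakens the other, the solid could be broken needle, and you would report a drug depot when you had a failed device.

That is a real risk. Tablets like yours can make Gantrez/PEG shed its tips by 24 hours, however well it performs dry, for reasons still unsettled. Before wiping or freezing, view the array and skin under magnification, and see whether filled pores line up with shortened needles. Include tablets with glucose replacing cyclodextrin, which don't cause this breakage. For the mapping itself, move to citric-acid-crosslinked PVA/PVP, and confirm that it comes out whole after a full day under your tablet before calling anything a deposit.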